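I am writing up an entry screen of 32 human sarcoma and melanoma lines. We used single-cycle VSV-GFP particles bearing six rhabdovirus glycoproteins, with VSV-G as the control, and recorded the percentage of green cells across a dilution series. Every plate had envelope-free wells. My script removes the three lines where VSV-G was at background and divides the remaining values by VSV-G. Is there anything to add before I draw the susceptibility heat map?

That heat map could omit highly susceptible lines and show false hot spots wherever VSV-G enters weakly. VSV-G has its own entry requirements, and a line that fails them may readily admit another glycoprotein.

Restore the three lines and inspect all seven envelopes against each line's replicate, dose-matched envelope-free wells. Any reproducible positive shows that the core works, so keep that line. Recheck negatives at 72 hours, and mark lines negative throughout as unresolved pending an independent entry assay. Verify solitary positives by antibody blocking or receptor knockdown.

Next, remove the division. Take the green fraction p at an unsaturated dilution, and compute m = −ln(1 − p) and T = (m − m_background)/v for stock volume v. With cell numbers matched, plot log10(T_line/T_reference) against one susceptible line given the same stock. Draw VSV-G as an ordinary column, and flag undetected values as upper bounds.

This scale is an untested convention, so check that it agrees across dilutions. Your legend should also say that entry does not establish replication of the parent viruses.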